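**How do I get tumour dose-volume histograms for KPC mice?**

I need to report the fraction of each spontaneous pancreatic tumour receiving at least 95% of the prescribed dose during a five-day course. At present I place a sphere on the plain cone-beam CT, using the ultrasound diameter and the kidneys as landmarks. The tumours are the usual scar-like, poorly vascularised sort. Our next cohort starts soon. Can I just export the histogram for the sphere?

That histogram would describe your sphere, which may miss part of the tumour. You need a visible target first, and plain CT will not give you one.

Give the next cohort intravenous Fenestra LC, beginning with the supplier's dose, about 24 hours ahead of the planning scan. It is easy to overlook because it is a liver agent and shows little besides vessels in the first hour. Nevertheless, scar-like KPC tumours take it up slowly, and a day later some patches are about as bright as liver.

Tell the mass from liver and spleen by its form and location, then draw around all of it. Other patches stay as dull as kidney, so thresholding could drop real tumour and distort your coverage. Now calculate V95 = 100 × (contoured volume receiving at least 95% of the prescription) / (total contoured volume).

Contrast can last at least six days, becoming most prominent at the rim, so look before topping up. The evidence is only qualitative, and enhancement may not separate cancer from diseased pancreas. Compare your contours with ultrasound or dissection before reporting coverage.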